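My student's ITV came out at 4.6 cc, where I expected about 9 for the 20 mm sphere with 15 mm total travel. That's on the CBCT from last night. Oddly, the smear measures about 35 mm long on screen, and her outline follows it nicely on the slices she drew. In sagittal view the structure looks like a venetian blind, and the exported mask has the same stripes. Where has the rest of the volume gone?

The missing volume is almost certainly in the slices between the ones she drew. It looks as though she contoured every second slice and the gaps were never interpolated, so the software counts them as empty. That gives the stripes and about half the volume.

Your expectation is right: the sphere is 4.2 cc and its 15 mm sweep adds 4.7 cc, making 8.9 cc. The 35 mm smear also shows that the scan captured the full travel, so there is no need to rescan.

1. Step through the native axial slices one at a time. An outline that appears and disappears confirms it.
2. Copy the structure, run slice interpolation and save the result. Some programs only preview interpolated contours until you accept them. If there is no such tool, draw the missing slices by hand.
3. Check the new slices, especially at both ends, where the smear is faint and interpolation will not extend beyond her last outline.
4. Recalculate the volume and export the mask again. You should get a solid capsule about 35 mm long and 20 mm wide, at roughly 9 cc. A few tenths either way is normal for edge placement and voxel size.

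If she did draw on every slice she was shown, compare the spacing of the contours with that of the CBCT. She may have drawn on a coarser series, such as 2 mm slices, with the contours then transferred to a 1 mm grid. The viewer may also have been advancing two slices per scroll. Interpolating on the CBCT's own grid fixes either. Avoid closing the gaps with a margin expansion, which also moves the outer boundary, or simply doubling the number, which leaves the mask unusable for overlap measurements.

It is worth having her look at sagittal and coronal views before every export, since gaps like these are obvious there and easy to miss axially.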